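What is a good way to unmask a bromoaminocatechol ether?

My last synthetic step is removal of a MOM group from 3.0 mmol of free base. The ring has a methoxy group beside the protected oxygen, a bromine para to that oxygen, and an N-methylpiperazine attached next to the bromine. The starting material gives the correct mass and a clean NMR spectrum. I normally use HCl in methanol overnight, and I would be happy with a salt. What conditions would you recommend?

Use HBr for this one. With bromine para to the emerging phenol and ortho to an amino group, HCl can give debrominated material and an aryl chloride that may be difficult to separate. Acid probably makes the bromination reversible. If bromide is the only halide present, the halogen that returns to the ring is bromine.

Support for this is limited, so try a small portion first. For the full batch, cool the substrate in 30 mL of dry methanol to −60 °C in a hood. Add 0.90 mL of acetyl bromide dropwise, as the reaction is exothermic. Stir for 30 minutes cold and roughly 12 hours at room temperature. Once conversion is complete, evaporate straight to the hydrobromide. Exclude chloride sources and electron-rich scavengers throughout.

Check by LC-MS, since the chloride shares your product's aromatic splitting. It appears as a 3:1 pair 44 units below the product's ⁷⁹Br ion, while the debrominated compound appears 78 below. Obtain an elemental analysis to establish the salt stoichiometry before reporting a yield.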